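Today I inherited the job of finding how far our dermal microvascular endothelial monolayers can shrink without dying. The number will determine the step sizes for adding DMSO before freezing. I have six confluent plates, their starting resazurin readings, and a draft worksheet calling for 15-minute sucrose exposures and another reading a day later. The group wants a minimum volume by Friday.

A quick answer would blame every lost cell on shrinkage, when sucrose can hurt attached endothelium more than NaCl at equal nominal osmolality. I'll run both side by side in one base buffer, from 500 to 4000 mOsm/kg, matched by osmometry. Reports conflict, so I need to see which is worse here, if either. I'll choose an osmolality before the harsher curve drops appreciably and divide isotonic osmolality by it. That gives my minimum relative osmotically active volume, which I'll confirm with the whole DMSO procedure.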